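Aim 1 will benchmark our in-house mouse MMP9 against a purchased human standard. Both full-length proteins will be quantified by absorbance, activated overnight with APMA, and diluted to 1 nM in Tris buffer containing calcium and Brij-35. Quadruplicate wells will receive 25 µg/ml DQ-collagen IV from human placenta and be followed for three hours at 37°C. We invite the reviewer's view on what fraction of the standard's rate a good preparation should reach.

This benchmark crosses a species boundary while holding the substrate fixed. Such a design measures preparation quality only if both enzymes can digest that substrate. Otherwise a difference between the proteins themselves is scored as a defect in manufacture, and no improvement in purification will remove it.

Here the standard is known to work on human collagen IV, whereas active mouse MMP9 reportedly leaves it undigested at this concentration. The fraction I would expect is therefore about zero, with a rising human curve and a mouse curve lying on the no-enzyme blank. The authors might spend months repairing a sound protocol. I should add that the evidence is limited and the cause unknown. It could be a species mismatch, or the mouse enzyme could be weaker on collagen IV generally.

The aim should stop treating the two enzymes as equivalent on this reagent and move the benchmark to a substrate they share. I suggest 20 µM of a sensitive quenched peptide, starting near 0.06 nM human and 0.15 nM mouse enzyme, or else DQ-gelatin. The authors should establish the proportional range by serial dilution and report blank-corrected slope per nanomolar enzyme. A few collagen wells can remain to confirm the expected difference locally, but the mouse preparation should pass or fail on the peptide or gelatin.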